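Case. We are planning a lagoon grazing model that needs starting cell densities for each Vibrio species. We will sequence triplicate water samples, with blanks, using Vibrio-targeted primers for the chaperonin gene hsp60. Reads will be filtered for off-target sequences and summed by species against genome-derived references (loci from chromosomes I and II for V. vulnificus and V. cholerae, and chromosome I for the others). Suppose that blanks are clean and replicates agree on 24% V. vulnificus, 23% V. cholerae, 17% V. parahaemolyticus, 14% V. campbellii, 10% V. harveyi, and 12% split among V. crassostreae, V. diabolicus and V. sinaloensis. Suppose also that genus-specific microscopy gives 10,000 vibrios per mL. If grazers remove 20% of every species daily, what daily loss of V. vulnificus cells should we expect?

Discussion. Taking the reads at face value, 24% of 10,000 is 2,400 cells per mL, and grazing would remove 480 a day. That requires every species to contribute the same number of counted sequences per cell. Your references, however, include hsp60 loci on both chromosomes for V. vulnificus and V. cholerae, and on just one for the others. Summing by species therefore gives cells of those two species two chances to be counted. Clean blanks and agreeing replicates argue against contamination and sampling noise, but this bias would repeat in every sample.

Dividing by the loci counted gives 12 units for V. vulnificus and 11.5 for V. cholerae, while the others keep their combined 53. The total is now 76.5, so V. vulnificus makes up 12 divided by 76.5, or about 15.7% of cells. Microscopy counts cells directly, so the 10,000 needs no adjustment. That gives about 1,570 V. vulnificus per mL, and 20% of that is about 314. Simply halving 480 would overcorrect, because the denominator shrinks too.

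Could the second locus count for less than a full copy? In growing vibrios, genes near the origin of chromosome I can outnumber those on chromosome II. If growth roughly balances 20% daily grazing, though, cells divide only every few days, so I would expect that effect to be modest. Unequal amplification is the more serious risk, since duplicate chaperonin genes can differ at primer sites. Your existing reads can settle this if you look at the two loci separately before summing. Similar counts would support the correction, whereas a marked imbalance would call for using only chromosome I reads for every species. The answer would return to 480 if the second loci contributed nothing.

I am confident that the model should count each cell once, and moderately sure of the exact figure because it assumes both loci amplify equally. Start V. vulnificus at about 1,570 cells per mL and expect an initial loss of roughly 310 cells per mL per day.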